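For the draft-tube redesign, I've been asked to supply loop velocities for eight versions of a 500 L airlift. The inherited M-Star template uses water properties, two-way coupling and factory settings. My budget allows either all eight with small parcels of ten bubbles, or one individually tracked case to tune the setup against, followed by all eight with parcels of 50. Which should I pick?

Smaller groups sound safer, but either way I'm aggregating the very things that pump the liquid. Aggregation is only a matter of resolution if the total force is conserved. If each added member counts for less than the last, even small groups lose much of their thrust, and without an ungrouped case I wouldn't see it.

M-Star has defaulted to a force proportional to the square root of bubble count. Ten bubbles would push like three, which should cost about a third of the velocity, and 50 would cost about half. All eight designs would look sluggish. Their kLa values would seem fine, because gas that lingers offers more area.

I'll take the second route, and the setting to fix is the third-law coupling exponent. I'll read its value in the template and put it at 1 before running any parcels. At pilot scale, groups of 50 then give essentially the individual-bubble velocity, with kLa a few percent low, at about a fifth of the cost. I'll verify mean velocity, holdup and kLa separately against the reference before launching the rest. The template will also get a note that, at industrial size, an exponent of 1 needs checking for an unstable surface and gas fractions above one.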